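Can combining two extracts leave you with less to see? It can with seawater surfactants. Pool the extracts from two different cartridges, and the negatively charged surfactants hide the positively charged ones, probably by pairing with them so that the measuring dye cannot bind. A reading depends on everything that arrives with the target, and a pure standard won't warn you.

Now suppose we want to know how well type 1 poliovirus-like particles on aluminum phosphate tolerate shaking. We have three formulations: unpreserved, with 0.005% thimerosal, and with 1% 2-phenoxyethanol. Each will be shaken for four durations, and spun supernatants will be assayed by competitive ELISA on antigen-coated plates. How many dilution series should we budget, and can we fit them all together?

You might say twelve, plus one unpreserved standard. But thimerosal is our unwanted surfactant, travelling in the supernatant to the detection step. Its chemistry differs, since it probably affects the coating antigen or antibody, and it lowers the maximum signal and changes the slope. Phenoxyethanol at this level doesn't. And remember that less colour here means more antigen, so a shared fit could credit thimerosal with protection it never gave.

The surfactant chemist keeps extracts apart, but our preservative belongs in the product, so we put it in the reference too. Budget fifteen series before replication, including an unshaken 4 °C control of each complete formulation, run alongside. Fit each group with its own control's plateaus and slope, confirm that shaken samples follow that shape, and report 100 × control EC50/sample EC50.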